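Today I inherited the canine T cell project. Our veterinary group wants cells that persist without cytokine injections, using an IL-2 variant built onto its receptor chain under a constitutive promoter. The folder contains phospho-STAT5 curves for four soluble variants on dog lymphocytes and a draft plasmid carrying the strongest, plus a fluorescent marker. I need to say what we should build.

Those curves describe a brief encounter with free protein. Our receptor will have its ligand attached from synthesis onward, and the ranking could flip. The strongest might give almost nothing while a feeble one supports growth. Nor can I assume that proximity makes all four equivalent, since binding does not tell me how long a receptor remains usable. The basis for this concern is slim and comes from mice, so I need to test dog cells directly.

I will build all four with three linkers long enough for the modeled gap, making twelve constructs. Using one linker could favor one ligand by accident.

After removing cytokine, I will compare phospho-STAT5 with starved and supplemented cultures at first expression and on day three, watching unmarked cells for spillover. My deciding number will be the marked fraction on day five over that on day one. Dye dilution and Bcl-2 must agree, so I need an antibody validated for dogs.

If the weakest ligand wins, I will advance it, after checking native cytokine responses and planning lineage-restricted expression.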